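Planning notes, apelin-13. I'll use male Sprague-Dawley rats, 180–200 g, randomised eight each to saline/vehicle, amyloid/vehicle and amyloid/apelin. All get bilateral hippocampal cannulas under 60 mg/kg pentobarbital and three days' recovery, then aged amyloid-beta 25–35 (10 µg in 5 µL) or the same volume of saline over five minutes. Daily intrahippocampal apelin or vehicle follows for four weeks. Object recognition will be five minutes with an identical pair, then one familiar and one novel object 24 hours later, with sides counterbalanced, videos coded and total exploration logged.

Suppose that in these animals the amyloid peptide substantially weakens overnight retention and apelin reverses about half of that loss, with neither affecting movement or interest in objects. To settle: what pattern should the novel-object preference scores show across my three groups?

I need the controls to remember overnight, or there will be no loss to rescue, so I'll start with what the procedure itself does to memory. Pentobarbital is amnesic acutely, but a single dose will be long gone four weeks later. The cannulas, the fairly large 5 µL infusion and the daily injections will cause some hippocampal damage and gliosis. All groups share that burden, though, and it would have to push controls almost to chance to erase the pattern. Local track damage is unlikely to do that, especially since object recognition also relies heavily on perirhinal cortex. Saline and an ordinary aqueous vehicle should add little beyond their volume, and daily handling should make the rats calmer at testing.

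Next I wonder about the peptides. Ageing aggregates the amyloid as intended, while apelin can stick to tubing and is quickly degraded in tissue. Those properties affect the delivered dose, but the supposed effects already take that into account. A dose close to training could improve memory acutely, which would affect my explanation of the rescue without changing the group order.

Finally, could preference misreport retention? Movement and object interest are unchanged by assumption, and counterbalancing handles side bias. Provided the objects are cleaned and similarly attractive, five minutes of sampling normally leaves a modest but measurable preference at 24 hours, well below any ceiling.

I therefore expect saline/vehicle to score highest, amyloid/vehicle lowest and amyloid/apelin about halfway between. As rough illustrations, the novel object might receive 65–70% of exploration in controls, 50–55% after amyloid and about 60% with apelin, with similar total exploration throughout. With eight rats per group, the amyloid deficit should be the clearest contrast, while the real half rescue may not separate statistically from either neighbour.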